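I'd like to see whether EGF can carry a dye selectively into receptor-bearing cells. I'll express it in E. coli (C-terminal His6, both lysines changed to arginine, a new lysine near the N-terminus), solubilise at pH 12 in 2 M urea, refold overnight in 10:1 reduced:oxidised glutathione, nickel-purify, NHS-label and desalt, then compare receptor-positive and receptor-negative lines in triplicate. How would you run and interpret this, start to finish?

I'd expect selective uptake, with bright endosomal spots in the receptor-positive line. The arginines preserve charge, and glutathione lets the three disulfides reshuffle. The N-terminal amine may take dye alongside your lysine, but that end tolerates attachments, so I'm comfortable with it.

I'd refold near pH 8, nickel-purify, exchange into bicarbonate at pH 8.3, label, desalt and measure dye per protein. Then I'd give serum-starved cells roughly 10 nM conjugate for 15–30 minutes at 37°C, wash, and compare by flow cytometry and microscopy, including untreated cells and a hundredfold excess of unlabelled EGF. A stronger signal in the positive line that competition removes means receptor-mediated delivery.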